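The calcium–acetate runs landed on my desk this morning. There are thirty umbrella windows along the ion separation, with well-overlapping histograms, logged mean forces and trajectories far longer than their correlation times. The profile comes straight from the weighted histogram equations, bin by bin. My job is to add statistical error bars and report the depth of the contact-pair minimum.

Is sampling error enough here? It could fall short if I were learning a Gaussian process kernel, because noise that leaves no room for kernel mismatch can drive the length scale toward zero. This profile is just reweighted bin counts, however, so no smoothness is being learned and nothing can collapse.

I'll do the ordinary block bootstrap. I'll resample blocks longer than the correlation time within each window, solve the histogram equations again, and align each profile at large separation. The standard deviation of the well depths will be my error bar.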